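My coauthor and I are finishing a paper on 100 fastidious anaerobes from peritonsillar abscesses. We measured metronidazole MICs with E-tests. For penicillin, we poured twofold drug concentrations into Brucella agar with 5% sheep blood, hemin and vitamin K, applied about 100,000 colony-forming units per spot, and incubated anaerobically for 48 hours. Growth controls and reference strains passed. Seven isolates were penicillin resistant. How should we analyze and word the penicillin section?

You can analyze these results as an ordinary proportion. Penicillin resistance in fastidious anaerobes is liable to be undercounted when the MICs come from gradient strips, and then the apparently susceptible isolates need retesting by agar dilution. You used strips only for metronidazole. Every penicillin value already comes from the reference method with acceptable controls, so go ahead with the data you have.

1. State the breakpoint and the edition of the standard it comes from, because standards can classify the same MIC differently.
2. Divide the resistant count by the number tested and add a Wilson 95% confidence interval. For 7 of 100, that interval runs from about 3% to 14%.
3. Tabulate the MIC distribution, and give counts by genus so that readers can see the makeup of the collection.
4. Describe the medium, inoculum, incubation and control strains in your methods.

A suitable sentence is: "By agar dilution, 7 of 100 isolates were resistant to penicillin (7%, 95% confidence interval 3% to 14%)."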